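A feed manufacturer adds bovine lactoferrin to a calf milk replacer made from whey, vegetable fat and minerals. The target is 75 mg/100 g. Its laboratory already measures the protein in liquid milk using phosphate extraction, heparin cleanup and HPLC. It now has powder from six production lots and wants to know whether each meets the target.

Check spike recovery in the replacer before judging any lot, and change the buffer if recovery is low.

**1. How is the check done, and why is calibration insufficient?**

Prepare unspiked portions and portions spiked with, say, 25, 75 and 150 mg/100 g. Begin with two extractions in warm 0.2 M phosphate at pH 8. Percentage recovery is 100 × (spiked result − unspiked result) / amount added.

External standards miss protein held by the feed or kept off heparin by calcium. Plain phosphate often performs well, but laboratories' results for partially hydrolysed formula are mixed, with the cause untested, so success cannot be assumed in a new powder.

**2. What should change if recovery is below about 90%?**

Make fresh phosphate with 2 M urea to loosen matrix interactions, 80 mM NaCl to limit nonspecific electrostatic binding, 4 mM EDTA to sequester metals, and 0.16% Tween 20, which probably reduces hydrophobic association. Adjust to pH 6.0 last, since this mixture becomes less effective towards pH 8. Capture withstands this much urea, and the additives do most when combined.

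The recipe has support from only one laboratory's dairy work, so verify that standards bind and spike the feed again. Comparing spikes added before and after extraction separates extraction losses from column losses.

**3. How is each lot then measured?**

Homogenise in the validated buffer, check the pH and centrifuge. As the target is below 100 mg/100 g, consider pooling two or three extractions. Apply the aqueous extract to heparin, wash, and elute with buffer containing 1 M NaCl. Use a wide-pore C4 column with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Quantify at 280 nm against 10–250 µg/mL standards with r² of at least 0.995.

For mg/100 g, multiply eluate concentration (µg/mL) by eluate volume (mL) and by the ratio of total to loaded extract, then divide by ten times the sample mass (g). The answer covers heparin-binding lactoferrin and may omit protein denatured during drying.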